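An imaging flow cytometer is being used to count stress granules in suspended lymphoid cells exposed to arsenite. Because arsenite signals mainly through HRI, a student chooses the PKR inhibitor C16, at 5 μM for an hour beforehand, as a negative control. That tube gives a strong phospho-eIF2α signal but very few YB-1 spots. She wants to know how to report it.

**Was an unchanged spot count a safe prediction?**

No. Whatever the kinase diagram suggests, this pretreatment can largely prevent granules without reducing eIF2α phosphorylation.

**What else might have changed?**

C16, like actinomycin D, shifts nuclear HuR and TIA-1 into the cytoplasm. This accompanies suppression, although causation is unproven and her cell type needs checking.

**What should she measure before reporting?**

She should stain HuR and DNA in vehicle and C16 tubes, with and without arsenite, then divide each cell's mean nuclear HuR by its cytoplasmic mean. Values below vehicle reveal relocation, so she could not simply credit PKR.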